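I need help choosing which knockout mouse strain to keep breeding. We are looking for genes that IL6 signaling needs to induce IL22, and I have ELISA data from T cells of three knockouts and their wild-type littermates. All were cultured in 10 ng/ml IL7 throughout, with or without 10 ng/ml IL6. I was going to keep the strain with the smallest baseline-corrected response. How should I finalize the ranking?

Retest every genotype with and without IL7 before retiring any strain. IL7 may amplify IL6-driven IL22 without lifting the baseline, so your top candidate could simply have lost that amplification. This synergy is known from just one lymphoma line and needs checking in your cells.

Wash the cells, then cross 0, 1, 10 and 50 ng/ml IL6 with 0 or 10 ng/ml IL7. Calculate IL22 per living cell and subtract each arm's baseline. Favor knockouts whose defect persists without IL7, provided those cultures remain viable and wild-type cells still respond. Otherwise, label the ranking as conditional on IL7.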